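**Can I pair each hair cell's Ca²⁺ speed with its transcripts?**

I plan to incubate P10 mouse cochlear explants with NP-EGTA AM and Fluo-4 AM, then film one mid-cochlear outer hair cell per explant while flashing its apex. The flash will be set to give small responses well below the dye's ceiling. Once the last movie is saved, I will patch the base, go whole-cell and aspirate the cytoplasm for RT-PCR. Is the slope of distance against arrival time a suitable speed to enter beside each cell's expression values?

**Best answer**

Taking that slope as the cell's own speed goes wrong when the movie is made after loading through a whole-cell pipette. In young rat and mouse outer hair cells filled that way, Ca²⁺ signals move from apex to base about three times more slowly than in intact, AM-loaded cells.

Your order of operations removes that problem. The cage and dye enter as esters, and you finish imaging before you break in. While the signal is travelling, no pipette is supplying chelator, changing the overall buffering or washing anything out. It therefore makes no difference which of those accounts for the slowing. Harvesting the cytoplasm cannot affect a movie that is already on disk.

So yes, do the ordinary fit. For each pixel, subtract the preflash fluorescence and divide by that baseline to get ΔF/F₀. Find when the front reaches successive positions along the cell, and regress distance on arrival time. Enter the slope, in µm/s, beside that cell's RT-PCR values.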